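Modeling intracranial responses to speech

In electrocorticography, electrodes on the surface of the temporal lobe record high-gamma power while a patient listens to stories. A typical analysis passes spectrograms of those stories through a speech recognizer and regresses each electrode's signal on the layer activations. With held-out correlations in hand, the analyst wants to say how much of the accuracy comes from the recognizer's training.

Measure the contribution against a newly constructed copy of the recognizer with default initialization. Scrambling the trained weights is tempting, but it can erase acoustic information that a new network would transmit, possibly through saturation. The regression cannot recover erased information, whichever instrument supplied the responses, so training looks more valuable than it is.

Build copies from several seeds, retaining fixed preprocessing and importing no learned weights or normalization statistics. Then regress high-gamma power on the recognizer's own input with the same lags. Early untrained layers should come close to that score. If they are far worse, inspect them for saturated or silent units before continuing.

Report trained minus re-initialized accuracy next to the best spectrogram baseline, selected on validation data from candidates including log-mel and cochleagram features. With spectrogram input, the benefit may be modest.

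The evidence comes from monkey spiking and is narrow for shuffling itself. To learn how much a scrambled control would add at your electrodes, compute re-initialized minus scrambled accuracy.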